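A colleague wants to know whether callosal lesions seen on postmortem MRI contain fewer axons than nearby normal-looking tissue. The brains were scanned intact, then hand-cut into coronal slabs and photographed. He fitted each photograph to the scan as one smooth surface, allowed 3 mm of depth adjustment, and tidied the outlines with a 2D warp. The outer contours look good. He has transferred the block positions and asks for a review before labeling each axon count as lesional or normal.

The labels should wait, because callosal blocks are especially vulnerable to this fit. Between scanning and slicing, the fissure can open or close, and the hemispheres probably shift front to back. The two sides of one face can then belong at different MRI depths, which one smooth surface cannot represent. A block could be labeled lesional when the knife actually missed the lesion.

His depth limit adds to the risk, since displacement can reach about 6.5 mm. The 2D warp merely reshapes anatomy from the wrong level. Unless internal contours already agree on both sides and at the midline, he should redo the mapping:

1. Build a 3D MRI mask for each hemisphere, and downsample the grayscale photograph to match the scan.
2. Compute MIND descriptors, which record each pixel's similarity to its eight neighbors. Minimize their summed Euclidean distance between photograph and resampled MRI with a bounded, gradient-free optimizer.
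3. Separately for each mask, search rigid poses across about 20 mm of depth and 30° around each axis. Refine the best from coarse to fine, then fit a 3D affine transformation.
4. Fit in-plane shifts at about 32 evenly spaced points, interpolated with Gaussian radial basis functions.
5. Optimize in-plane and depth shifts together, with bounds that accommodate at least 6.5 mm of depth.
6. Blend using T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). A sensible but untested w declines smoothly from one to zero across the midline, over a width that aligns the callosum without folding.
7. Inspect gray-white overlays after every stage and after blending. Differing anatomical patterns suggest wrong depth. The Jacobian should show modest local size changes, around 10%.
8. Refine each histological section linearly against MRI within about 2 mm of depth, since it lay below the face.

Blending has been judged only by eye. He should measure error with independent landmarks and flag blocks lying within that distance of a lesion's edge.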